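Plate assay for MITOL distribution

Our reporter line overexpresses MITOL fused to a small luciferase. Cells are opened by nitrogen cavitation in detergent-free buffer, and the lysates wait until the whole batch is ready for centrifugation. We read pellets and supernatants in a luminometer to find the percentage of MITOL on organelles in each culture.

During that wait, membranes sit in cytosol containing p97, which may keep extracting MITOL. Substantial supernatant luminescence can therefore arise after lysis.

1. Put 10 µM NMS-873 in the cavitation buffer to inhibit p97. Do not dose cultures, as that blocks real relocation.
2. Include a vehicle control, because the inhibitor's own contribution is unproven.
3. Keep lysates cold, promptly remove nuclei, and spin at 3,000 then 100,000 × g to separate organelles from soluble protein.
4. Compare supernatant shares of total luminescence. A drop with inhibitor suggests that untreated pellets undercount organelle-bound MITOL.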